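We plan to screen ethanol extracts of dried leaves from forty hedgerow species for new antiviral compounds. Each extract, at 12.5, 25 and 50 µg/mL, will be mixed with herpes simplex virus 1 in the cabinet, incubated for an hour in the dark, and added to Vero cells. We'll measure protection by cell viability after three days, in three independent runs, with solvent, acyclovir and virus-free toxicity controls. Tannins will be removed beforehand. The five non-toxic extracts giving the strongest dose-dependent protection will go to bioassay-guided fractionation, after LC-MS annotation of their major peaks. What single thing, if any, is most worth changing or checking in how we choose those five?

The ranking is useful only if stronger protection points to chemistry worth isolating. Solvent effects are controlled, and the virus-free wells will reveal extracts that kill cells, stimulate growth or reduce the viability dye directly. Tannins would be an obvious source of uninteresting hits when extract and virus are premixed, but they are being removed.

The extracts will also differ in pigment content. Ethanol extracts chlorophyll and its breakdown products, including pheophorbide a, in amounts that depend on species, drying and storage. Pheophorbides enter membranes and generate singlet oxygen in light, which inactivates enveloped viruses such as HSV-1. At an illustrative 0.1% of extract mass, a 25 µg/mL dose would contain about 40 nM pheophorbide a. From memory, that is around the range where light-dependent antiviral activity occurs, although the effect under this laboratory's lighting is uncertain, and findings on whether such traces can account for an extract's protection vary between laboratories.

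The dark incubation helps, but mixing and transfer to cells take place in a presumably lit cabinet, and envelope damage sustained there is permanent. The resulting protection would be dose-dependent and reproducible. It could also appear non-toxic, since cells can repair membrane damage that virions cannot. Neither acyclovir nor solvent wells would expose it, and annotation of major LC-MS peaks could miss a potent minor pigment. Several of the five fractionations could therefore end at the same known compounds.

Repeating the assay in dim light would test for photoactivation, but these pigments may retain some activity in darkness. Removing them tests more directly whether an extract contains anything else of value. Cleanup can also remove other lipophilic constituents, so lost activity would lower an extract's priority without proving it worthless.

The risk most worth checking is that the ranking reflects chlorophyll breakdown products. The leading extracts should be retested beside pigment-depleted portions, with pheophorbide removal confirmed by targeted LC-MS, and the five chosen from those that retain protection.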